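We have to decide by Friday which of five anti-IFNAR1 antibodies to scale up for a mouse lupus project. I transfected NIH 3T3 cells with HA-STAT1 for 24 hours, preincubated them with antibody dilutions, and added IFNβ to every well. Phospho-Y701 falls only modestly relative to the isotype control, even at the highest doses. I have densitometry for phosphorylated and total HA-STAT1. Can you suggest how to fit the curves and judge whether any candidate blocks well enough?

Hold off on fitting, because some of your signal may be impossible for any receptor antibody to block. STAT1 expressed at high levels can be phosphorylated on Y701 even when IFNAR1 is absent. An excellent blocker would then appear to plateau early.

The most useful change is to repeat the dilutions on untransfected cells and measure their own STAT1. Include wells without IFNβ. With R as phospho-Y701 divided by total STAT1, calculate:

Percent inhibition = 100 × (R with isotype and IFNβ − R with candidate and IFNβ) / (R with isotype and IFNβ − R unstimulated).

Fit those values against concentration, and choose on both potency and maximal inhibition.

Before reusing any HA data, run transfected wild-type and Ifnar1-null fibroblasts, both resting and stimulated. Signal that survives receptor deletion and grows with plasmid dose points to overexpression. Don't simply attribute a resting band to interferon triggered by the DNA. This behavior is sparsely documented and varies between laboratories, so your antibodies may really be weak. The repeat will tell you.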